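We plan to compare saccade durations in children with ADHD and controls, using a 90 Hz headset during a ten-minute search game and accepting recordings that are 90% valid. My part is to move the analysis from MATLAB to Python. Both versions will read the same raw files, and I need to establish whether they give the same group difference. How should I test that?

Restless children on a slow tracker bring to mind a familiar problem, in which a side difference between groups leaks into their scores. In brain imaging, enlarged fluid cavities possibly both dilute spinal fluid proteins and contaminate scans, making the two look biologically linked. In eye tracking, extra gaps may cut one group's saccades short and be mistaken for eye behaviour.

To mislead you, though, loss would have to differ between the things you are comparing, and you are comparing two programs fed identical files. Gaps may well distort the ADHD difference, but a faithful translation must reproduce it, distortion included.

So do an ordinary side-by-side test. Run both versions with the same settings, compare saccade onsets and offsets, and confirm that each child's mean and the group estimate agree to rounding error. Trace any mismatch in the code.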